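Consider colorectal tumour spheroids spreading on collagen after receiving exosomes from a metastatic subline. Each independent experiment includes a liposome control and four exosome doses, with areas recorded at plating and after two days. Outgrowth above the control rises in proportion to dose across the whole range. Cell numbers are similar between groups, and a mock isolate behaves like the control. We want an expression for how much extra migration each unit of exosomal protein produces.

Let M be final area divided by starting area. The cells experience a background stimulus S, from their own exosomes and the medium's growth factors, together with a donor dose x of potency k. A simple model is M = f(S + kx), where f eventually levels off. The measured effect of addition is then f(S + kx) − f(S).

If S already lies on the plateau, this difference is near zero even for active exosomes. That is when one needs to lower S with a tolerated dose of GW4869 and test for rescue by donor exosomes.

Here, outgrowth rises in proportion to dose throughout, so the background has not saturated the response. Simple addition is sufficient. Over this range f is approximately a straight line, giving M = M₀ + bx, where M₀ is the control value.

Fit that line within each experiment, treating the liposome group as zero dose. Report the mean slope b with a confidence interval across experiments. It gives the gain in normalised area per µg/mL of exosomal protein, and applies only within the doses tested.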